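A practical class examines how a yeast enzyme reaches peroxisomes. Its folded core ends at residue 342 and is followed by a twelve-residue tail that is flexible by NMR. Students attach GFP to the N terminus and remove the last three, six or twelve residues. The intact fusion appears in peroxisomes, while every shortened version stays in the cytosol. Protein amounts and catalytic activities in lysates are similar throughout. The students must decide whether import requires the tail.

**Question 1. When can several failed truncations give a false impression that a region is needed?**

This can happen when each cut leaves part of a folded region behind. The unfinished structure may disable or misplace a protein that accumulates normally, and removing the whole region may then restore function. In that case, the rest of the protein must be tested alone before any verdict.

**Question 2. Could that explain the class's observations?**

No. The tail has no fold to break, and the twelve-residue deletion removes all of it while sparing the core. The core has therefore already been tested alone, and its catalytic activity indicates that it is folded. Cutting further would only damage it.

**Question 3. How should the students finish the analysis?**

They should score the fraction of cells with peroxisomal GFP, express it relative to the intact fusion and accept the plain interpretation. The tail is required for import under these conditions and is unnecessary for catalysis. No additional deletions are needed to say so.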